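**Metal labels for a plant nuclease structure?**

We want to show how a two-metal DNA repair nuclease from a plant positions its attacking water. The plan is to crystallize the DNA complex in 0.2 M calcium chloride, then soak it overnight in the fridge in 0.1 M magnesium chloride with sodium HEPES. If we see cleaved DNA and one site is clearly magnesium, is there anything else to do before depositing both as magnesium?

Yes, you still need to identify the second ion. In any enzyme, one site does not tell you what occupies its neighbor, and accumulated product does not tell you what was bound at freezing.

In calcium-grown polymerase crystals, one catalytic site can stay mostly calcium after a day in cold, concentrated magnesium. The evidence is just occupancy refinement in one crystal form, so treat this as a possibility to check in your nuclease.

Refine the second site in turn as magnesium, sodium and a calcium/magnesium mixture, with loose restraints to the oxygens. Compare bond lengths, B-factors and leftover density. Bonds near 2.4 Å with nothing left over could mean sodium or partial calcium. An anomalous difference map can separate those, provided it is sensitive enough to show sulfur or the DNA phosphorus atoms, which may require a longer wavelength.

Deposit magnesium if the bonds are near 2.1 Å and it leaves no excess density. If long bonds come with extra density or an anomalous peak, put calcium in and refine its occupancy before interpreting the water's position.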